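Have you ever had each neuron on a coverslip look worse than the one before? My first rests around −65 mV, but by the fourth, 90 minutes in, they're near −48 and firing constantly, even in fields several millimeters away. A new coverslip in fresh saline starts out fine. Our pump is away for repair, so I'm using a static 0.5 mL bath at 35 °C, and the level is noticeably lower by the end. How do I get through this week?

That pattern points to evaporation, which concentrates the saline across the whole coverslip. Until the pump returns:

1. Gently exchange the bath with warm saline two or three times between cells, at least every 10 to 15 minutes. Topping up with saline leaves the extra salt behind.
2. Use 1 to 2 mL if it fits, partly cover the chamber, and keep the stock capped.
3. Change coverslips after 30 to 45 minutes.
4. Use HEPES saline, since ungassed bicarbonate turns alkaline.

To confirm, compare used and fresh osmolality, aiming to stay within about 10 mOsm/kg. If that holds but cells still decline, check pH and actual bath temperature. Room temperature slows evaporation, but those data can't be pooled with 35 °C recordings. A gravity line at 1 mL/min with vacuum outflow would replace the pump altogether. Exclude the late cells you've already recorded.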